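At the rim of a rat retina, ganglion cells are several times sparser than near the centre. Dissection trims away varying amounts of that rim, so even flawless counting gives too low a total and too high a density. In general, discarding an untypical portion distorts both the amount and the makeup of what remains.

**Exercise.**

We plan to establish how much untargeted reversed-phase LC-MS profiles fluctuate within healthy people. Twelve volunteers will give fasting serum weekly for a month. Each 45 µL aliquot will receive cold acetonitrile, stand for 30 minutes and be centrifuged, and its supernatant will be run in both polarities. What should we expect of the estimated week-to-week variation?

**Solution.** Part of every specimen is removed before measurement, and if that part is distinctive and inconstant, the readings become both biased and noisy. The pellet is our trimmed rim, probably rich in hydrophobic metabolites attached to carrier proteins. Expect low signals and extra scatter, which could be mistaken for physiology. Anatomists can compare a region preserved in every retina, but we have no such map and must reduce the loss.

Make the serum 1% (v/v) in formic acid before precipitating it. This strengthens signals in both polarities, although the gain in reproducibility is mainly in positive mode. Vortex each aliquot with 5 µL of 10% acid, hold it on ice for a short, fixed time, and add 200 µL of acetonitrile. Neither a smaller dose nor acidifying the finished extract will substitute.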